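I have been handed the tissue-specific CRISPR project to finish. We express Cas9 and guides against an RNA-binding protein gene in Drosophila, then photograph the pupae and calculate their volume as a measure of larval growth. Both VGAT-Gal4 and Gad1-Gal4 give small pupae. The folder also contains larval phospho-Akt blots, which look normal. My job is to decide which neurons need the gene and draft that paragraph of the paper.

My first instinct is to write "GABAergic neurons", but where was Cas9 actually made? In larvae, the common versions of these drivers label different populations, each only partly GABA-positive. VGAT-Gal4 also labels the growth-regulating insulin-producing cells (IPCs), which Gad1-Gal4 misses. I could be getting small pupae by two routes. The blots cannot settle this, because IPCs seem able to affect size independently of insulin-like peptides.

I need reporter crosses stained for Ilp2 and GABA, including the stage when growth diverges. Next I will edit with Ilp2-Gal4, since small pupae there would implicate IPCs. Then I will repeat the VGAT-Gal4 cross with and without Ilp2-LexA and LexAop-Gal80, which block Gal4 in IPCs, measuring each sex against matched controls. Full rescue would implicate IPCs, partial rescue would suggest several sites, and none would point elsewhere.

This subtraction is an extension to VGAT-Gal4, and edits made before Gal80 accumulates are permanent, so I must check by staining that IPCs keep the protein. For now, my draft will say "required in Gad1-Gal4-expressing cells".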